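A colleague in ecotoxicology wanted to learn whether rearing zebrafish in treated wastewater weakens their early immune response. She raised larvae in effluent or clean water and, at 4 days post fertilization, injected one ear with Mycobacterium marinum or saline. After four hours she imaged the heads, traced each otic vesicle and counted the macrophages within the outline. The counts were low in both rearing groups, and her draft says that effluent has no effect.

Extend the counting region into the tissue around the ear before drawing any conclusion. In four-day larvae, macrophages can travel to an infected vesicle and then remain outside it. Her outlines omit those cells, so a healthy response and a weakened one could both produce low numbers. The same outlines would have been appropriate for injections at three days.

She should use clean-water larvae as a pilot, plotting cell density outward from the wall after bacteria and after saline. The point where the profiles join sets a margin to be applied unchanged to every fish. She should then tabulate cavity and margin counts separately and analyze their total. Within each water type, net recruitment is the mean total after infection minus the mean total after saline. This corrects for local macrophages and for the puncture.

Poorer entry at this age is known only from qualitative imaging, so nobody can say in advance how much she missed. A few movies covering hours one to five would check her margin, as would repeating the analysis at somewhat different widths. The effluent may yet have no effect, but her present counts cannot establish that.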